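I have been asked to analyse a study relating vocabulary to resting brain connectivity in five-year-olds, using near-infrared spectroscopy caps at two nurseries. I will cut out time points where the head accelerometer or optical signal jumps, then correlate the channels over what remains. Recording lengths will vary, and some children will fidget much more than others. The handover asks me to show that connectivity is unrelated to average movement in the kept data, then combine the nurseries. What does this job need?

My movement average will describe only the samples I keep. A child who sits still between violent wriggles could score the same as one who never stirs, and cuts triggered by optical jumps are not counted in it either.

In scrubbed resting fMRI, connectivity can pass against mean motion and still vary with the amount removed. Heavily trimmed recordings perhaps give noisier or biased estimates. I can't take it for granted that optical data behave alike, but I will be cutting them in the same way and comparing children with unequal losses, so I should test for it.

First, I need three numbers per child: mean movement over kept samples, the number of samples removed and the proportion retained. The last two matter most, because the handover leaves them out.

Next, using the fully denoised data, I will correlate each channel pair's connectivity with each number across the children in each nursery. Permuting the children will give me null distributions. I will borrow the fMRI rule of thumb and look for more than 95% overlap between observed and null distributions on every measure.

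Then I will exclude corrupted recordings and those that cannot be registered to the head template, my counterpart of failed normalisation. I will also exclude children whose retained proportion lies more than three interquartile ranges below the full sample's first quartile. All three checks must be rerun to see whether that helped here.

If a nursery still fails, I can remove its lowest-retention children one by one, rechecking as I go, though a pass I have steered towards proves little about quality. Beyond a few removals I would try other denoising, which may or may not work.

Finally, I will check both nurseries together, since separate passes do not guarantee a combined one. I will leave the vocabulary scores unopened until the exclusions and denoising are settled.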